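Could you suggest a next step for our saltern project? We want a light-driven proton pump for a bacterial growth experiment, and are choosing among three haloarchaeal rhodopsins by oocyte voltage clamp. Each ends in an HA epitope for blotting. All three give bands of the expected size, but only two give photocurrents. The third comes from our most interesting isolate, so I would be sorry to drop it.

Keep the third candidate until you have tried it in two more forms. Even a short C-terminal epitope can abolish pumping current, and a band shows only that protein was made.

First, restore its native C terminus by deleting HA. Second, because poor surface delivery could leave that version silent too, trim any predicted targeting peptide and give it a leader consisting of rat gastric H+/K+-ATPase β-subunit residues 1–105 followed by the first ten residues of Coccomyxa rhodopsin. Follow the candidate with the Kir2.1 Golgi trafficking signal, then eYFP, then the Kir2.1 endoplasmic reticulum export signal.

Compare both with the HA version and a known pump in one oocyte batch. Use about 30 ng of cRNA, allow two to three days at 16°C in 1 µM all-trans-retinal, and illuminate at −120 to +30 mV. Recovery on deleting HA points to the epitope. Continued silence in every form calls for a different assay with untagged protein.

Support for this approach comes from essentially one protein, so rescue is uncertain. For the growth work, leave off any tag whose fusion has not proved active.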